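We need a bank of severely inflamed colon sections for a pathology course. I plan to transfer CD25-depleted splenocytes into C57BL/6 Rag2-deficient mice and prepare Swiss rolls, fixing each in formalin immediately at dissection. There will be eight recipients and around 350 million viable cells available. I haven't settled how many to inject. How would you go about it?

Autolysis is what usually spoils gut teaching slides, and immediate fixation takes care of that.

Your surplus is more of a hazard, because it invites you to share out everything from a preparation with opposing potentials. Where a response and its brake both develop after injection, abundance can favour the brake without any shift in initial composition.

Divided eight ways, your cells come to over 40 million each. That includes some 6 million conventional CD4 cells, a pool known to rebuild regulatory T cells when B cells and undepleted CD25−Foxp3+ cells accompany it. You could end up with boxes of normal colon.

So leave cells unused: 20 million of these splenocytes generally give severe colitis, and double that can give none. Stain an aliquot for CD4, CD25, Foxp3 and B220, then adjust the volume to deliver close to 3 million viable CD4+CD25− cells. Don't compromise at 30 million, as the ground between is unmapped. Collect around day 28, earlier if welfare requires, and confirm inflammation on one section per block before cutting the class sets.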